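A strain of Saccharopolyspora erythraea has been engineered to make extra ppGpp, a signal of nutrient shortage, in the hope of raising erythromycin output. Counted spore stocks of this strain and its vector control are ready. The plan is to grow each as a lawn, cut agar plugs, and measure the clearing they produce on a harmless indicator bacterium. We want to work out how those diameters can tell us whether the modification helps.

Begin with the food supply. A plate of volume V carrying N spores offers each spore nutrients in proportion to V/N. A hundredfold heavier inoculum leaves each a hundredth as much, so starvation probably comes sooner. If starvation induces production, a crowded control receives naturally the signal that was engineered into the other strain, and their outputs converge.

Next consider the readout. Diameter depends on concentration roughly as d = a + b·log₁₀(C). Subtracting one strain's equation from the other's gives a concentration ratio of 10^(Δd/b), with b obtained from an extract dilution series. Whatever difference survives crowding is therefore compressed into a small change in diameter.

It follows that you should fix V and lower N. Pour 20 mL per dish and compare the strains at about 10³ viable spores, weighing parallel cultures to account for growth. If zones still match, compare extracts by LC-MS.

The supporting evidence comes from Streptomyces, is thin, and varies between laboratories. Check it with additional plates at 10⁴ and 10⁵ spores, and choose a density where control zones stay small.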